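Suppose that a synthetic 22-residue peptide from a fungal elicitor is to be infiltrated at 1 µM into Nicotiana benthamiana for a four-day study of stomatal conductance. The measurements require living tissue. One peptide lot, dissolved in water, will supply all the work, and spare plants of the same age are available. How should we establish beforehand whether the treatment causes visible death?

Solvent injury can be dismissed, since the vehicle is water. A subtler issue is that a detached fragment is being tested for killing. Fragments can show only some of the activities that their sequences have within larger molecules. Certain elicitor peptides trigger reactive oxygen species without killing, although the same segments kill when fused to a carrier protein, possibly because of greater stability. A healthy leaf can then give a false verdict on the sequence.

Here, however, no verdict on the sequence is wanted. The free peptide is itself the treatment, and even if a fusion would kill, none will enter the study's leaves.

Use the ordinary test. Infiltrate the spare plants with the same lot at 1 µM, place a water patch on each leaf, and inspect daily through day four. If the peptide patches consistently look like the water patches, proceed.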